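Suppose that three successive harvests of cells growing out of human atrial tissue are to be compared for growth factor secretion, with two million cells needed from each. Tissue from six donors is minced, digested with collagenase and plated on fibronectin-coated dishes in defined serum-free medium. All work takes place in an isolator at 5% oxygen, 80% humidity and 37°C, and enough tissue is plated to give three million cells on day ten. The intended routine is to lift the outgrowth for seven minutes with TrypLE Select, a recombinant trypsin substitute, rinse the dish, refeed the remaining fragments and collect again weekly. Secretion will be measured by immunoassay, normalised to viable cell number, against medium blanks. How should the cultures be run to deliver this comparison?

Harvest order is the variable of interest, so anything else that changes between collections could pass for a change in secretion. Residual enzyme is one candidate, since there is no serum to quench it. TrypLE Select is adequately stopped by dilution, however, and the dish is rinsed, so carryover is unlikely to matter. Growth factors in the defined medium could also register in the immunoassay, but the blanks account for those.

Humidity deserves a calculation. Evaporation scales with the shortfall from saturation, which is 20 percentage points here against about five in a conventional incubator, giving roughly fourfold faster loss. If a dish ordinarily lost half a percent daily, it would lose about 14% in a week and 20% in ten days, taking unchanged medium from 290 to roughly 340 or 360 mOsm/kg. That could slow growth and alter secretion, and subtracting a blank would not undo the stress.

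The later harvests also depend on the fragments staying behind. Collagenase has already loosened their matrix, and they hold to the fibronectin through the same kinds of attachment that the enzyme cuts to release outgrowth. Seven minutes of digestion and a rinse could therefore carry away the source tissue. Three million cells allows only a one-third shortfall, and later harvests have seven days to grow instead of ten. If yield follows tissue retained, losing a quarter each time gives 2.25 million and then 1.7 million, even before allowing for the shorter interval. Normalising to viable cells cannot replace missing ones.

Yet even if every fragment stayed, what would its new cells crawl on? Fibronectin is a protein, and it lies exposed to the same protease for those seven minutes. Serum would supply replacement attachment proteins, but a defined medium may contain none, and any matrix the cells deposit is digested too. Rinsing removes the enzyme without repairing the surface. Healthy tissue could therefore keep releasing cells that fail to spread, so later yields could fall much further than fragment loss alone suggests. Clumps and bare plastic around retained fragments would point to this cause.

The cultures should keep the intended schedule, with the surface restored after each collection. Rinse gently, cover the dish and remaining tissue with 10 µg/mL fibronectin for 30 minutes, and then refeed. As precautions, return any dislodged fragments to the recoated dish and limit evaporation with a vented, humidified chamber. Coating damage is likely, although the size of the resulting shortfall is uncertain, and recoating offers the best prospect of three comparable harvests of two million cells.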